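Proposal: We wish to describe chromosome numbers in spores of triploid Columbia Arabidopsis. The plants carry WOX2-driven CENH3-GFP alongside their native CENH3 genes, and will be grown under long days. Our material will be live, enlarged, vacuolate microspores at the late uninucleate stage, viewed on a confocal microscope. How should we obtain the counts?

Review: Many would worry that the fusion cannot replace CENH3, but your plants retain the native protein.

You are also reading fluorescence in material that can make its own. That misleads whenever the native light is present during measurement, as in tissue-matrix gels, whose fading glow hides fluorescence from new crosslinks. In Arabidopsis, a green autofluorescent dot can imitate a centromere in meiocytes, tetrads and young microspores. Accounts differ between labs, so anyone using those stages should check nontransgenic buds.

However, that dot disappears at the mid-uninucleate stage, and your spores are older. Their reporter is visible and their single nucleus decondensed, so ordinary counting is appropriate, with no dot subtracted. Take whole-nucleus z-stacks of at least 100 spores in each of three replicates, compare the distribution with the usual diploid control, and expect a peak at seven to eight.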